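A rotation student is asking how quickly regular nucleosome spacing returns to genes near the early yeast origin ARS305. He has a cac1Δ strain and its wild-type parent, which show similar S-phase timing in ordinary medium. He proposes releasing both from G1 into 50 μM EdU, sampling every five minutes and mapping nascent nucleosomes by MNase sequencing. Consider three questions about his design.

**Why might equal doses mislead him?** EdU that wild type tolerates can provoke checkpoint signalling and severely hinder cac1Δ replication, entangling genotype with stress.

**What should he do instead?** He should grow both strains in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully heavy, transfer them to light medium while arrested, and release without EdU. CsCl centrifugation of MNase fragments then separates new heavy-light from unreplicated heavy-heavy DNA for sequencing.

**How certain is the sensitivity?** It is described only qualitatively, in one mutant. He can verify it by comparing checkpoint activation and S-phase progression with and without EdU.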